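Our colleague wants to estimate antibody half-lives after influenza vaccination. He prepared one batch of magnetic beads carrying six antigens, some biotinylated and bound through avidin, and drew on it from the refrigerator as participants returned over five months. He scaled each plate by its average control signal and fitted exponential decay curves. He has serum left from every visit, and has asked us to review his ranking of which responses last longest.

Bead-bound antigens can change during weeks of refrigeration, yet they generally withstand a single freeze-thaw. Less stable proteins, biotinylated ones above all, may drift in either direction. Here bead age tracks time since vaccination, so upward drift lengthens an apparent half-life and downward drift shortens it. An average plate factor cannot repair both.

He should plot the unscaled controls antigen by antigen. Unless those establish stability, the ranking needs new measurements:

1. Couple and block new beads, then suspend them in PBS (pH 7.4), 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide.
2. Immediately freeze light-protected, one-run aliquots at −80°C, allowing 60,000 beads per region for each 96-well plate. Leave one set refrigerated.
3. A day later, compare thawed and refrigerated beads on triplicate dilutions of positive serum. Curves should coincide, with coefficients of variation generally below 10%. Prepare any antigen that fails in small, fresh lots.
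4. Reassay the sera using once-thawed aliquots, then refit.

Six months is a customary frozen lifetime without a published time course behind it, so every plate still needs freshly thawed control serum, charted by antigen.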